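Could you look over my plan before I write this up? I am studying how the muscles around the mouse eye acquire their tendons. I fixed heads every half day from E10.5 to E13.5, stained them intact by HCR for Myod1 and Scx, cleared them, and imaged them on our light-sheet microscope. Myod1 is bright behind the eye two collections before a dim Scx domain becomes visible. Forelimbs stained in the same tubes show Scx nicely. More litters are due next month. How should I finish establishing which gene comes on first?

Use those litters for HCR on fresh-frozen sections, and date both genes from the sections. Fixed whole mounts can miss faint early transcripts in dense facial mesenchyme. The weaker gene then seems to start late, which could account for your entire gap. Clearing helps light travel through the head, but a light sheet can only record label that the staining put there.

Your forelimbs show that the probes work. They cannot validate a negative behind the eye, and neither can restaining heads with more probe.

1. Collect the same ages, especially those that looked Scx-negative. Dissect quickly in cold RNase-free PBS and stage each embryo by morphology.
2. Embed the heads unfixed in OCT, freeze them at once on dry ice, and keep them at −80°C.
3. Cut serial 12–20 µm sections through the entire orbit onto charged slides, so you cannot skip a small domain.
4. Fix the slides in cold 4% paraformaldehyde for about 15 minutes.
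5. Give them five minutes each in 50%, 70%, 100%, and fresh 100% ethanol, then rinse in PBS. Leave out protease at first.
6. Prehybridize at 37°C for 10–30 minutes and add both probe sets at 4–16 nM, choosing the concentration by signal over background in the youngest positive orbit. Wash and amplify as usual, with Scx in a low-autofluorescence channel.
7. Image by confocal at constant settings. Require signal above no-probe controls in adjacent sections and several embryos.
8. Move to younger stages until the region is negative on sections.

Report each earliest detection with its preparation. If your youngest stage is positive, write "at or before," and if the genes appear together, leave their order unresolved. Early Scx is not exclusive to tendon, so check position and additional markers.

These settings are conventional starting points. The evidence for late detection is qualitative and comes from the jaw, so compare stage-matched sections and intact heads to learn whether the orbit is affected.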